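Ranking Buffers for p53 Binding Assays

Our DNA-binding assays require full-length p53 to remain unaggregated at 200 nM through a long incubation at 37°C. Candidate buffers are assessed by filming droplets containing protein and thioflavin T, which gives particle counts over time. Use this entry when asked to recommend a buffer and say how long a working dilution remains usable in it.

1. Film with 1 µM thioflavin T initially. This shows individual aggregates with little interference, whereas 10 µM can suppress them and make a poor buffer look protective.
2. Incubate protein in each buffer with 0, 0.5, 1, 5 and 10 µM dye, because no universally harmless level is known.
3. Equalize dye at the endpoint, then compare counts, areas and intensities. Unequal staining can conceal suppression.
4. Rank buffers using the least dye that gives live detection and agrees with the zero-dye controls. The binding assays contain no thioflavin T, so any protection it provides will be absent.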